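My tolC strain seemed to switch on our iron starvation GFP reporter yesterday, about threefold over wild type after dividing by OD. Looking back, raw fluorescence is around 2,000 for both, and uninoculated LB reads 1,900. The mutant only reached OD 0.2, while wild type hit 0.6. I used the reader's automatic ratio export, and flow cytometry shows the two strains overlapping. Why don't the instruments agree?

The threefold difference comes from dividing background by OD, so believe the flow data. About 1,900 of your 2,000 counts are LB, and the export divided essentially the same number by 0.2 and 0.6, giving 10,000 and 3,300. Any strain that grew a third as well would look induced. The cytometer measures individual cells and largely avoids the medium's fluorescence.

Subtracting the blank won't rescue this run. About 100 counts over each OD still gives threefold, but that remainder is probably within well-to-well variation and cell autofluorescence.

Next time, export raw values and compare strains at the same OD. Use a low-fluorescence medium such as MOPS or M9 with about 10 µM iron, since tolC mutants struggle when iron is scarce, or wash LB cultures into PBS before reading. Subtract the medium blank from both readings, then subtract the fluorescence per OD of each strain carrying a promoterless plasmid.

Include wild type with about 200 µM dipyridyl in LB as a positive control on both instruments. If that lights up and tolC still overlaps untreated wild type, the mutant isn't inducing the reporter under these conditions. If it stays dark, check the construct and detector settings before trusting the negative. If it shows only by flow, use flow from here on.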